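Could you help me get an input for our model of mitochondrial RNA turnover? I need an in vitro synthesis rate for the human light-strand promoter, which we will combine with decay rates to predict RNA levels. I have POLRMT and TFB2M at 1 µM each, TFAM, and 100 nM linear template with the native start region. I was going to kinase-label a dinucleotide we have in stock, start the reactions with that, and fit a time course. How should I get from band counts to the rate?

Your native start region gives a transcript that opens with three identical bases, and the dinucleotide behaves badly there. It slips on the repeat, and it can add the +4 nucleotide early to make a trimer that goes nowhere. Your rate would probably be too low, as would the predicted RNA levels, and there is no established correction factor.

Kinase-label the RNA trinucleotide spanning +1 to +3 instead. Despite being a homopolymer, it is extended accurately and reaches the end of the template. Do not substitute the +2 to +4 trimer for the sake of its distinct last base, because it is a poor primer.

First verify that the repeated NTP alone produces no ladder, that the +4 NTP alone adds one residue, and that all four cold NTPs give the expected length. Titrate primer to a plateau and TFAM to its optimum. For each time point, retain free primer on the gel and compute total primer concentration × run-off counts ÷ whole-lane counts. Fit the linear portion, usually within 5–15 minutes, and divide the slope by 100 nM. Enter this as the rate of primed synthesis per template.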